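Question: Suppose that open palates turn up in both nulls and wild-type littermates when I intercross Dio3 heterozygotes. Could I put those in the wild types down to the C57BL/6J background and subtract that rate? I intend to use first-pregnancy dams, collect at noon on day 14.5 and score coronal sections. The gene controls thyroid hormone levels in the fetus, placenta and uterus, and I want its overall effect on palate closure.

Best answer: Subtraction assumes that the intervention can't reach your controls, yet yours are housed inside a carrier of the mutation. Whenever controls develop some of the induced condition, subtracting them removes real effect. Glaucoma researchers meet this when a supposedly harmless sham loop around a rat's eye raises pressure weeks later, probably because it tightens.

Your littermates are the sham group. Wild types in Dio3 intercrosses can be delayed or malformed, perhaps because their hormone exposure changes. You could blame the strain for something the cross caused, and understate the phenotype.

Measure the background in concurrent wild-type × wild-type matings, using first-pregnancy dams of the same age and colony. Score everything blind and plot defects against fetal weight. Collect both crosses near term as well, since an open palate at day 14.5 may only be late. Then report nulls against littermates, and littermates against offspring of wild-type parents, without pooling the wild types.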